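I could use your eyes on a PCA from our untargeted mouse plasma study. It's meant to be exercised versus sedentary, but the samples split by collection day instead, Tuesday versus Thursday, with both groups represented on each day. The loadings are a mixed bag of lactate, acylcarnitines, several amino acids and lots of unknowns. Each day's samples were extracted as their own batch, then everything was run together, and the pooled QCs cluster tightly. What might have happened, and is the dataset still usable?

You most likely have a batch effect from extraction or collection, and the dataset is probably usable because both groups appear on both days. Tight pooled QCs show that the instrument was stable, but if they were pooled after extraction, they say nothing about earlier steps.

I'd suspect extraction first, such as differences in solvent, timing, drying or extract storage. Next come time to centrifugation, which raises lactate, and the animals' state, including fasting, anesthesia and time since exercise. The loadings alone can't separate these.

Compare any internal standards added before extraction, along with each batch's blanks. The more decisive test is to re-extract four to six spare plasma aliquots per day in one batch. If the split disappears, it was extraction, and you can redo the full set together. If it persists, it was already in the plasma, so check the collection records.

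Either way, fit each log-transformed feature with exercise and day as factors, control the false discovery rate, and favor hits that move the same way on both days. Check for an interaction, especially if the interval after exercise differed. Use batch-corrected data for plots only, and drop features prominent in blanks. Look at PC2 and PC3 too, since exercise may be sitting just beneath the day effect.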